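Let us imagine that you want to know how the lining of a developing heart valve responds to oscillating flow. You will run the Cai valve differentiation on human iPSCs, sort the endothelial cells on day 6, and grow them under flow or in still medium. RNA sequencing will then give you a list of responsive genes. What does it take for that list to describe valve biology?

It takes the right starting cells. Your CD31+ CD144+ pool includes cells carrying CLDN5, a vessel marker in fetal heart, so some responses could be vascular. You might reach for NPR3, but its RNA is undetected in fetal valve endothelium. LEPR RNA is present there and in other endocardium. So begin by sorting live CD144+ LEPR+ CLDN5− cells, and regard them as candidates. Against both the CLDN5+ fraction and the pool, require more ADGRG6, ART4 and TMEM108, and less PDGFB, A2M and PREX2. Confirm valve gene expression too, and then switch on the pump.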